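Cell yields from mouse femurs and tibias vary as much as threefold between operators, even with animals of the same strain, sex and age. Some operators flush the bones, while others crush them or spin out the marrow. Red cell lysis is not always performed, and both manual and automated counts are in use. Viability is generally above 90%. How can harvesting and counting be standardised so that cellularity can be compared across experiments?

Use one harvest method and one counting method, and report nucleated cells per bone, counted before lysis or washing. Inconsistent inclusion of red cells could explain much of the threefold spread, with differences in bone trimming and recovery adding to it. I would standardise on spinning, which depends least on technique.

1. Take the same bones each time, such as both femurs and tibias. Disarticulate them intact, remove the muscle and exclude any that break.
2. Open each bone at the knee end, removing as little as possible, because the ends hold considerable marrow.
3. Place the bones cut end down in a 0.5 mL tube pierced with an 18G needle, nested in a 1.5 mL tube containing 100 µL of cold PBS with 2% FBS and 2 mM EDTA.
4. Spin at 10,000 g for 15 to 30 seconds. The bones should look white; reopen and respin any that remain red.
5. Resuspend, pass through a 70 µm strainer, rinse and make up to a fixed volume, such as 10 mL. Keep the cells on ice.
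6. Mix immediately before sampling and count in duplicate using acridine orange and propidium iodide with fixed counter settings. Türk's solution and a haemocytometer also work, with viability measured separately. Repeat counts that differ by more than 10 to 15%.
7. If the downstream assay needs lysis, do it afterwards with a fixed reagent, time and temperature, then recount for plating.

Crushing is preferable for endosteal or stromal cells, usually with collagenase digestion, while flushing is adequate for routine cultures. Keep to one method within a study.

To locate any remaining variation, have everyone count the same suspension, then have pairs of operators harvest opposite legs from the same mice, with one person counting. Expect roughly 15 to 30 million nucleated cells per adult C57BL/6 femur, and aim for agreement within 15 to 20%. Compare older data only where the methods match.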